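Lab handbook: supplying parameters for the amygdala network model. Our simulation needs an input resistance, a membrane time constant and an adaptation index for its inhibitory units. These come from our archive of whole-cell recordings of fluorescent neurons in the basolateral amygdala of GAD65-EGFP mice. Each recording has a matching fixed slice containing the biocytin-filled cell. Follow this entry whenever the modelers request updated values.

1. Stain spare sections for CaMKII and count the positive share of green cells. Although this line favors interneurons in cortex, about a third here may be principal neurons. That estimate is provisional.
2. Identify each fill, because fluorescence cannot. Dense spines with CaMKII indicate a principal neuron, while sparse spines with VGAT-positive boutons indicate an interneuron.
3. Fit only confirmed interneurons, since pooling gives the inhibitory units partly excitatory-cell properties.
4. List principal and unresolved cells separately, and refit with the unresolved ones to see whether predictions change.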